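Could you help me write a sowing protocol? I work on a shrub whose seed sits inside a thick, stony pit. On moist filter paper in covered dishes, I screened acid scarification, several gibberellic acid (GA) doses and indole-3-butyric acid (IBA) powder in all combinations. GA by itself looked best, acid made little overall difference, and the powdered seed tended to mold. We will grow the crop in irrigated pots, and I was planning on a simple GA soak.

Keep the acid and IBA until you have tried them in those pots. A covered dish holds chemicals against the pit and stays wet. A pot drains, so GA may leach away unless scarification has let enough inside, and powder that molds on paper may cause no trouble. Those mechanisms are unproven, but the order of treatments can reverse. Here is my plan.

1. Choose doses from your screen, and inspect acid with and without IBA. Its small overall effect could be a benefit and a penalty canceling out.

2. Sow about 70 seeds each of untreated, acid only, GA only, IBA only, acid plus GA, and acid plus GA plus IBA. Use your production pots, mix and irrigation schedule. This step matters most.

3. Calibrate acid exposure for your species, with proper protective equipment. Always scarify before applying hormones, which acid would break down. Neutralize, wash and dry the pits, soak them in GA, then drain and dry again. Dust with IBA at the end so that it stays on.

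4. Follow emergence for two months or longer, because soil is usually much slower than paper. Should every group fail, run a viability test.

5. Fit a binomial model to live seedlings out of seeds sown. With both data sets, use treatment, setting and their interaction, which asks whether treatment effects differ between dishes and pots. Write the protocol from the pot results.

If you have to sow immediately, give any soil evidence for your species priority over the screen, and set aside small groups with the other treatments.

The evidence for reversal is narrow, resting on one species at one location, and some hard-coated seed needs only acid. Your acid-only and acid-plus-GA pots will show whether a shorter protocol is enough.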